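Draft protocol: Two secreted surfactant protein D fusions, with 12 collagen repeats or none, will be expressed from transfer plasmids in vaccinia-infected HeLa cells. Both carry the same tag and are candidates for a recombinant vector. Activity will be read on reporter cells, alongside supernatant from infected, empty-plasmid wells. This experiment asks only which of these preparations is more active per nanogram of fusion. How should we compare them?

Comments: Infection alone might trigger the reporter, but the empty-plasmid wells cover that.

Plasmids are standing in for a later production system, and yields may not carry over. For unknown reasons, collagen-containing winners can express poorly as recombinants and lose to a collagen-free fusion with a linker, so choosing a vector means building both. That could happen to your pair. However, your question divides out the amount of protein, and later yield cannot change the answer. An ordinary potency comparison will do.

1. Quantify each fusion by reducing immunoblot against a tagged standard.
2. Titrate both from matched concentrations.
3. Report the nanograms needed for a fixed, unsaturated signal.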